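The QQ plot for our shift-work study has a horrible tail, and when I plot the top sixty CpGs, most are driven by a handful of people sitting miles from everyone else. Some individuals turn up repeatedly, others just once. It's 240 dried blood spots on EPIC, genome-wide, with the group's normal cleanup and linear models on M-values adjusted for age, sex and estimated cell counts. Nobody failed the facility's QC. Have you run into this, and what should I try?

This is a common pattern, and you probably have two causes. Repeat offenders suggest poor or contaminated samples, which blood spots can yield despite passing facility QC. People appearing once suggest individual failed measurements, rare variants under the probe or, occasionally, real epimutations. M-values magnify all of these near zero and one.

First check what the normal cleanup does with failed measurements, since many pipelines drop the worst probes and samples but leave scattered failures in. From the IDATs, run SeSAMe's pOOBAH and mask values with p above 0.05 or fewer than three beads. Then drop probes missing in over 5% of people and samples with clearly excessive failures.

Replot your sixty, colored by total intensity. Dim outliers suggest failed measurements, while bright ones suggest variants or biology. Count outliers per person genome-wide, and check the repeat offenders' bisulfite conversion, predicted sex, SNP probe contamination (ewastools does this), cell estimates, plate and card age. Exclude on those grounds, blind to shift status.

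For what remains, mask values more than three interquartile ranges beyond the quartiles and refit, with robust regression as a sensitivity check. Note that robust=TRUE in limma's eBayes won't downweight individual observations. If the whole QQ line is still raised, add batch, smoking and, if needed, surrogate variables.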